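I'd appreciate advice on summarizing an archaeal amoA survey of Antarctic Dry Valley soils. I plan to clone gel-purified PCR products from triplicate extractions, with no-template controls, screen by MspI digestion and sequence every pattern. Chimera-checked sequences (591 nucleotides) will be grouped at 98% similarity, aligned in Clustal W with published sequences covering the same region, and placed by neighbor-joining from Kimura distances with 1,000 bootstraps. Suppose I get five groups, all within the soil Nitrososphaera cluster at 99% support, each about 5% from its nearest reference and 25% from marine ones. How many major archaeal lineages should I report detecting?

The count depends on whether the five groups are separate deep branches or variants within one, so the tree method deserves a look. Kimura distances simplify substitution patterns, and neighbor-joining can misplace long or closely spaced branches, even with high bootstrap support. Here, however, each group differs from its nearest soil reference at roughly 30 of 591 positions, against roughly 150 for marine references. A model error would have to overturn a fivefold contrast that is evident without any tree. Another method might rearrange the tips, but is very unlikely to move them out of the soil cluster. Alignment of this protein-coding region should also be straightforward.

The bench steps could alter sequences slightly. Polymerase errors and ultraviolet exposure during gel excision might introduce an occasional base change, but far fewer than the roughly 12 differences allowed by 98% grouping, let alone enough to change lineage. Chimera checking and no-template controls address the other obvious sources of false groups.

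Those steps could also hide diversity. Primers and cloning can favor some templates, and MspI reads only CCGG sites, so different sequences can share a pattern. This mostly merges close relatives, since sequences 25% apart would rarely keep the same pattern. A rare or poorly amplified lineage could still be missed, which limits claims of absence without changing what was detected.

The report should state that one major archaeal lineage was detected, the soil Nitrososphaera cluster (group I.1b), represented by five operational taxonomic units at 98% nucleotide similarity. Each is about 95% identical to its nearest reference, and the cluster has 99% bootstrap support. No marine-type sequences were recovered among the clones screened, and the result applies to amoA-bearing archaea amplified by these primers.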